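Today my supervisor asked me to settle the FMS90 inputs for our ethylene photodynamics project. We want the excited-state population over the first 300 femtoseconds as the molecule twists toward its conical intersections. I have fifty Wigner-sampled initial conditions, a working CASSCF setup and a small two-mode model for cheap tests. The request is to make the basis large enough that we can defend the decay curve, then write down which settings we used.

Population can reach the ground state only through children that FMS90 accepts, and one number, omax, judges each child twice. Where it is spawned, its absolute overlap with the parent has to be greater than omax. Once it has been carried back to the moment spawning mode began, its overlap with existing functions has to be less than omax.

My instinct was to turn omax up to 0.9 and let more functions in. That would actually demand an almost perfect match to the parent. Going down to 0.1 would instead make modest overlaps count as duplication. Either way I could starve the ground-state basis and get sluggish decay with excellent norm and energy conservation.

So I will start at 0.5 and bracket it with 0.4 and 0.6, feeding all three the same Wigner samples. If the curves match, I will report the middle one. Otherwise, I need to count successful spawns and trace which inequality stopped the others. With access to the source, I could give each inequality its own variable and move them one at a time. A slower curve at an extreme value will count as neither my best answer nor an error bound.

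Before those runs, I must choose csthresh, which may move the answer most and really does converge as it falls. I will set it low for a handful of trajectories, graph the coupling magnitudes, and pick a level that triggers just as each peak rises.

Next I will put poptospawn at 0.01, because anything much over 0.1 risks leaving population stuck. The optimized widths stay as supplied, as do the time step, regularization and screening defaults.

The support for this omax window is fairly narrow, and agreement among my own runs cannot prove them right. I can solve the two-mode model exactly on a grid, so that will be my independent check.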